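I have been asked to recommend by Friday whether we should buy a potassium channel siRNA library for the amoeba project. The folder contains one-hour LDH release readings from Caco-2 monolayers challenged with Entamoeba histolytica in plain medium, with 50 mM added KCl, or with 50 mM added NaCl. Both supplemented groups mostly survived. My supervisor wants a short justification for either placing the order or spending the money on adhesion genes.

I can't decide from these plates. At 50 mM, NaCl can itself prevent most amoebic killing, so a more potent KCl would look much the same. I'll request twofold series from about 1.5 to 50 mM of KCl, NaCl and choline chloride, plus potassium sulfate at half those molarities. After fitting killing against added cation, I'll divide each control's half-inhibitory concentration (IC50) by that of KCl. Ratios reliably above one, with sulfate matching KCl per potassium, would support selectivity and justify testing host channels. The purchase should wait for those curves.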